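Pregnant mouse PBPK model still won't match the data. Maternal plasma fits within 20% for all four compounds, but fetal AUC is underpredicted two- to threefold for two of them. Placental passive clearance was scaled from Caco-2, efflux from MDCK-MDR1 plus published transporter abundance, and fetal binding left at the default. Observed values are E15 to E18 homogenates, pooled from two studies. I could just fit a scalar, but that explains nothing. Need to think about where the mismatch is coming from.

My best bet is that I'm comparing different quantities: the model may be reporting fetal plasma, while the observations are total homogenate. With maternal plasma fitting, I should ask what separates the two failures from the two successes, in this order.

1. If they're the more lipophilic or basic pair, tissue partitioning is likeliest. I'll compare homogenate with total fetal amount divided by fetal mass, then replace default binding with equilibrium dialysis values for fetal plasma and homogenate.
2. If they're the stronger P-gp substrates, I've probably overscaled efflux, since MDR1 is human and mouse placental P-gp falls towards term. I'll set efflux to zero. If predictions remain low, efflux alone can't explain it. Otherwise, I need age-matched mouse abundance.
3. If they're the least permeable, Caco-2 may underestimate placental entry. Early points should then be worst, and I'd rescale against a passive reference compound with age-specific exchange area. Narrow, poorly permeable substrates like digoxin may also bypass P-gp through gap junctions between the mouse's two syncytial layers, which MDCK scaling would miss. That route is unproven, but if both are under roughly 1.4 nm across and near-zero efflux fits, I'd try modelling it.
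4. If they share a study or gestational age, pooling is suspect. I'll split the data and match the AUC windows.

I'll start with the output definition, zero-efflux run and split residuals, since none needs new data. If those don't settle it, paired fetal plasma and homogenate at one age, with and without inhibitor, should separate partitioning from transport.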